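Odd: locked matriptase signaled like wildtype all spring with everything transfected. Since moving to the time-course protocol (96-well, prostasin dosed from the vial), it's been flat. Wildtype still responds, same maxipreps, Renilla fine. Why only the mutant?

Most likely because the prostasin changed form. In spring it was transfected and GPI-anchored next to matriptase, whereas the vial presumably holds the soluble ectodomain. That can still trigger conversion of wildtype to the fully active two-chain enzyme. Locked matriptase can't take that route, and probably needs anchored prostasin as a partner for its weak zymogen activity.

I'd consider three causes, in this order:

1. Soluble prostasin can't support the mutant. Go back to cotransfecting full-length prostasin at the spring ratio, since adding more from the vial is unlikely to help.
2. The time course is too short. Cotransfection let signal build for many hours, so a slow enzyme could catch up with a wildtype that had saturated the reporter. Add an overnight point.
3. The smaller wells have cost you sensitivity, which would hit the weaker enzyme first. Scale cells and DNA by growth area (about one sixth of a 24-well), and keep any HAI plasmid at its old ratio. Normal Renilla doesn't rule this out.

One 96-well plate will separate them. Run wildtype, locked and catalytically dead matriptase (or empty vector), each with no prostasin, transfected prostasin and vial prostasin. Use triplicates with equal total DNA, and read at your usual endpoint and overnight. Late recovery with the vial means timing. Recovery only with the plasmid means the mutant needs coexpressed prostasin. If neither works, repeat the exact spring protocol in the old format and blot for the mutant, in case that prep has deteriorated.

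If you still need a defined time zero, cotransfect everything, hold the cells in a reversible serine protease inhibitor such as aprotinin, and wash it out to start, checking first that wildtype recovers. Inducible full-length prostasin also works, though expression adds a lag of several hours.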